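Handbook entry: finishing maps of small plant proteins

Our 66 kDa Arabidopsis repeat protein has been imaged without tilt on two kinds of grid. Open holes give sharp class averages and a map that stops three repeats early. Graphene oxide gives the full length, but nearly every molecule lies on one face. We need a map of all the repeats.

A truncated map reflects the majority and can conceal whole molecules in other orientations.

1. Remove the dominant partial classes from the full open-hole stack, including rejects, because they swamp rare views.
2. Repeat 2D classification with more classes until no new complete views appear. Sorting in 3D may separate them less accurately.
3. Merge complete classes with the graphene oxide particles if their views are complementary. Check this, since the evidence comes from one protein.
4. If views remain missing, test 30–35° tilts, which cost signal and help inconsistently.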